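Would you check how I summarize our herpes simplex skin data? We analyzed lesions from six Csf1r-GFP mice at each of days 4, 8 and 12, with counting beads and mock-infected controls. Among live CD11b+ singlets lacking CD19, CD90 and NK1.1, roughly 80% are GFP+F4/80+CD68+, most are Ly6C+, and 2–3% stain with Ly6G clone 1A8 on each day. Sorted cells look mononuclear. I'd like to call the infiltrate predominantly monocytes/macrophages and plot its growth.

Your wording is supported. Csf1r-GFP, F4/80, CD68 and nuclear shape become misleading when inflamed skin holds many Ly6G+ cells, which can share those features and build up late despite probably not arising from monocytes. You measured Ly6G with the specific clone through day 12 and found only a few percent, so those cells cannot account for your main population.

Go ahead with the usual summary.

1. Count GFP+F4/80+CD68+ events, leaving out the small Ly6G+ fraction.
2. Calculate cells per lesion as cell events divided by bead events, multiplied by beads added, then divided by the fraction of the digest stained.
3. Plot each mouse by day beside the mock controls, showing both absolute numbers and percentages of CD11b+ cells.
4. Compare log-transformed counts by two-way ANOVA with infection and day as factors, checking the residuals.

You can write, "The CD11b+ infiltrate consisted predominantly of monocytes/macrophages at all three times." Put the markers and antibody clones in the legend, and show one representative gating sequence. No further experiment is needed for that statement.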